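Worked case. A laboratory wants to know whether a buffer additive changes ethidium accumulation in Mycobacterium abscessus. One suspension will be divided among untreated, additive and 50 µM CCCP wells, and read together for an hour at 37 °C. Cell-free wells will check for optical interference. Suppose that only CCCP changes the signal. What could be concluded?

A null result is being interpreted on the strength of a positive control. That becomes risky when the control concerns a different substance or different conditions, since it may then respond while the real test cannot. For example, CCCP can raise ethidium in this organism yet, for unknown reasons, leave linezolid unchanged, despite genetic evidence for a pump from a proton-driven family.

Such an error needs a gap between what was validated and what is claimed, and here there is none. Ethidium is itself the subject, and all wells share the same cell density and incubation. CCCP demonstrates that this very assay can register increased accumulation.

The ordinary reading therefore stands. Report that the additive, at the concentration tested, had no detectable effect on ethidium accumulation over one hour, and show CCCP as the positive control.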